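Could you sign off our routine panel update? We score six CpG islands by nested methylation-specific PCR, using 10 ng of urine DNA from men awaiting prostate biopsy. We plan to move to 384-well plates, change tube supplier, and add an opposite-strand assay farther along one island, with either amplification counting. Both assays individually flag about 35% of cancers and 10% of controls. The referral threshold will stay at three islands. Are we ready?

The change I would examine is the extra route to a positive call in a specimen with very little template. Two tests that depend on different rare fragments can succeed and fail on different occasions, probably because each receives its own chance allotment. Accepting either then collects the positives of both, including the mistaken ones.

Your new amplicon reads a stretch and strand that the old one never sees. Some men now scoring two islands will reach three, including men without cancer, so carrying over the old specificity would probably flatter the panel.

You aren't ready yet. In scarce urine DNA, two assays on one island often behave almost like separate markers. Independence predicts 35 + 35 − 12.25, or about 58%, of cancers positive at this island. Taking 0.7 of that increase gives about 51%. For controls, independence gives 19%, and the discounted figure is about 16%. Treat these as rough, because support for the 0.7 is slim.

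Pilot both assays on actual case and control urines, since cell line DNA won't reproduce the fragmentation. Keep the stronger signal and count the island only once. If the added cancers are worth the added false positives, recalculate the panel scores and recheck the three-island threshold against your target specificity before release.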